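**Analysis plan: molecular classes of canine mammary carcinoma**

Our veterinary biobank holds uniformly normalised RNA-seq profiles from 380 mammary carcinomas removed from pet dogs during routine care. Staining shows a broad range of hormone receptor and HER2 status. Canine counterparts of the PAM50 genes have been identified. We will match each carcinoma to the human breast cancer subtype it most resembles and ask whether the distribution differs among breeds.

The centroids were defined in humans, so many canine profiles may have no clear winner among them. Such near ties let small differences between randomly sampled median references change the labels, even when the samples are large and receptor balanced. Breed comparisons would inherit that randomness.

Medians from 100 dogs, 60 of them oestrogen receptor positive, will therefore serve only to start the Spearman classification. Provided that every major class appears, we will compute class-specific log2 means from all 380 animals. Each gene's final baseline will be the sum of its K class means divided by K, without Normal-like if that class is poorly populated. This uses every dog while preventing abundant classes from setting the baseline. We will then centre the original log2 profiles on it and reclassify them.

In human RNA-seq, this cuts run-to-run changes from around 5% to around 1%. The benefit in dogs is unestablished, so we will measure pairwise concordance over ten starting samples and flag shifting or closely tied cases. Concordance will not be taken as proof of shared biology.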